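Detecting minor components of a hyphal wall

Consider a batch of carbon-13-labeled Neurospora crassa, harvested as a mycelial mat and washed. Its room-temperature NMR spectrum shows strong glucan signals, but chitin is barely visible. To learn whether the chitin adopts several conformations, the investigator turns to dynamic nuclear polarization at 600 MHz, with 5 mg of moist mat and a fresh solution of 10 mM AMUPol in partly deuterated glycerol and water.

Enhanced signals arise when microwaves transfer polarization from radicals to nearby nuclei. Mixing alone, however prolonged, can leave mycelium unenhanced, probably because its dense wall excludes the radical. Therefore, grind the mat in 50 µL of the solution for a full 10–15 minutes, even though soaking seems gentler. Near 100 K, divide the wall intensity at 99–105 ppm with microwaves on by that with microwaves off. Aim for roughly 30, although this guide has little support across species. If only the solvent is enhanced, grind again.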